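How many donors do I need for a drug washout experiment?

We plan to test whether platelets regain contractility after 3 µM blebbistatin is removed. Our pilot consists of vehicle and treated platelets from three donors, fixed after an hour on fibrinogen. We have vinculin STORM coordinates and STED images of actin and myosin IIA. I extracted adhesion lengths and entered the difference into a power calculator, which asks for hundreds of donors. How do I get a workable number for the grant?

Best answer: Change the endpoint before calculating the sample size. Adhesion length hardly responds at this dose even though force falls substantially, so it has almost nothing to recover. Mild inhibition shows up as looser molecular packing, which your files already record.

Apply DBSCAN to the vinculin coordinates within adhesions. Try a 17 nm radius and at least 15 points, check these against precision and background in controls, and then fix them. Extract cluster area, which should rise with treatment, and localisations divided by cluster area, which should fall. From the STED files, obtain integrated, background-subtracted actin intensity per bundle width and median myosin cluster intensity. Both should decline. This requires that each donor's conditions were stained and imaged together.

Summarise by cell and then by donor. Choose a primary endpoint, and give the calculator the smallest recovery you care about and the standard deviation of paired donor differences. Three donors estimate that poorly, and outside evidence is sparse, so extend the pilot. Include washout samples and micropost measurements to check that packing and force return together.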